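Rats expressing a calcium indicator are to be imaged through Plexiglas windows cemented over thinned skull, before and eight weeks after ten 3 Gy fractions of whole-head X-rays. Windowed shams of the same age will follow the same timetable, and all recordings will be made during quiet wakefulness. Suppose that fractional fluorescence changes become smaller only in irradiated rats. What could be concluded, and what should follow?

**Model answer**

Ageing is an unlikely explanation, since the shams age equally.

However, the treatment is applied to the viewing apparatus as well as the subject, and a deteriorating apparatus can imitate a declining process. Thus blue light can raise peroxide in yeast while bleaching the fluorescent sensor, so that peroxide seems to fall.

The exposed apparatus here is the window. In mice, this course can compromise cemented Plexiglas windows, an unexplained effect with only modest support. It should be suspected in rats. Simple dimming cancels in a fractional measurement, but blur and added background reduce it. Because baseline and sham images both come through unexposed windows, the result cannot distinguish neuronal injury from optical damage, or a mixture.

Electrophysiology would test for a neuronal loss independently. The imaging should be repeated with irradiation preceding implantation, and with a separate unirradiated cohort substituted for each rat's baseline. Age-matched rats should be randomised, and both groups implanted after recovery, with 7–14 days after the last fraction as an unvalidated guide. They should then be compared at eight weeks, through windows of equal age that have never been in the beam.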